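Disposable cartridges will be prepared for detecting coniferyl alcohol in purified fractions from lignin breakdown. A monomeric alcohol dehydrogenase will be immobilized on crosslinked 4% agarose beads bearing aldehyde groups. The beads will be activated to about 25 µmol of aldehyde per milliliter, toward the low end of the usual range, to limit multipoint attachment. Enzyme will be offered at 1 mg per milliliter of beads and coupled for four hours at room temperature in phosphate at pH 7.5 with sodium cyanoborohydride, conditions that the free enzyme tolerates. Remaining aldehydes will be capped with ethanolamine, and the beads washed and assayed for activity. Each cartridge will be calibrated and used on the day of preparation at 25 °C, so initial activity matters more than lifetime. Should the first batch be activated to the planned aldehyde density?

A low aldehyde density could leave too few sites to capture the enzyme, but the quantities rule out a simple shortage. For a protein of roughly 40 kDa, 1 mg is about 25 nmol, so each milliliter of beads offers around a thousand aldehydes per enzyme molecule. The pores of 4% agarose readily admit a protein of that size, and the loading is too light for serious crowding.

The coupling chemistry deserves closer attention. At pH 7.5 most lysines are protonated, leaving the amino terminus and a small fraction of side chains available to react. A single Schiff base is reversible, so without a reductant a monomeric enzyme might bind poorly to a lightly activated support. Here, however, cyanoborohydride is present throughout and converts those imines into stable secondary amines as they form. One bond is therefore enough to retain a molecule. Four hours may not capture all the enzyme, but it should capture a useful share.

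Loss of activity through distortion is the opposite risk. That much aldehyde could still allow some molecules to attach at several points, although near-neutral pH and a short incubation both restrain this. The free enzyme tolerates the reaction conditions, and a monomer has no subunits to lose during washing. Ethanolamine capping deals with leftover aldehydes that might otherwise keep reacting with it. Attachment near the active site remains possible, but nothing given suggests it, and changing the density would not reliably change orientation.

Heavier activation would mainly buy faster coupling and perhaps greater stability, at some risk to initial activity. Stability has little value in a cartridge used the same day at 25 °C. Lighter activation would slow capture to address damage for which there is no evidence. Individual calibration also absorbs moderate differences in yield.

The exact recovered activity cannot be predicted for this enzyme, and the planned bead assay will supply it. There is good reason to expect a usable preparation, so the first batch should be activated to 25 µmol per milliliter as planned.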